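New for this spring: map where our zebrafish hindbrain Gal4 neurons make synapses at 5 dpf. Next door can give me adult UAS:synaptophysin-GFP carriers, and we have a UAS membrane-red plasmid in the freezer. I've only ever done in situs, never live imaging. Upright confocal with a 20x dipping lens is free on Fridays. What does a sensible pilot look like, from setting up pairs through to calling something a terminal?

I'd cross your Gal4 to the synaptophysin-GFP carriers and inject the red plasmid, so you can assign puncta to sparse, traceable axons. For Friday imaging at 5 dpf, set up six pairs with dividers on Saturday evening and inject on Sunday morning.

Inject 150 or so one-cell embryos with 1 nl of 10 to 25 ng/µl plasmid, adding 25 ng/µl transposase mRNA if it has Tol2 arms. Keep some uninjected as a health control and fallback for a population map. Raise at 28.5°C, adding 0.003% PTU from 24 hours to block pigment. At 3 dpf, select green larvae with a few red cells.

Anaesthetise six to eight in 0.02% tricaine, mount dorsal side up in 1.5% low-melt agarose, and cover with tricaine medium. Practise on spares first. Take an overview, then sequential two-channel stacks at roughly 0.2 micron pixels and 1 micron steps, avoiding saturation. Repeat after 10 minutes, checking that blood still flows.

Call a punctum a putative terminal if it lies within a red axon in 3D, spans at least two slices, clearly exceeds shaft brightness (twofold is a reasonable start) and stays put, since transport packets move. Confirming synapses later takes a postsynaptic marker.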